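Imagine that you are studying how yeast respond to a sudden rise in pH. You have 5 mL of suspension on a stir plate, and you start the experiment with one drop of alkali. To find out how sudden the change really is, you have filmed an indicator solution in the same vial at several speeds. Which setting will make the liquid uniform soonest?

Most of you would turn the dial. Doubling speed might mix things three to five times sooner. But lift the pipette a few centimetres and you may get five to eight times, provided the stirring is strong enough. Stir weakly and that gain can vanish.

So try three clamped heights, measured from the liquid, at each of three speeds. Film every pairing at least four times, time the approach to uniform colour, and trust only differences exceeding the scatter. These factors have a narrow basis, so your vial needs its own measurements.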